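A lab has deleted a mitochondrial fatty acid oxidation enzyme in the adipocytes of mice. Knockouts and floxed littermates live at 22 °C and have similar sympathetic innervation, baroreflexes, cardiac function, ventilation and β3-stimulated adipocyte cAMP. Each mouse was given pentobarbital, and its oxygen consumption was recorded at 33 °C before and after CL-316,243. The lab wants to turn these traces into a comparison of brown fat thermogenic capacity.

Start with what the chamber measures. Anesthesia removes movement and warmth minimizes cold-driven heat production, so the baseline is resting metabolism. CL then stimulates adipocyte β3 receptors directly:

Induced VO2 = plateau VO2 − baseline VO2.

This rise is limited by whichever is smaller, the extra oxygen the fat can use or the extra oxygen the body can deliver. It reflects the fat as long as delivery keeps up.

That condition can fail in mice with body-wide sympathetic loss, which probably cannot offset pentobarbital's depression of the heart and lungs and should be measured awake. Here, innervation, reflexes, cardiac function and ventilation match those of controls, so there is no reason to expect unequal delivery. The preserved cAMP response also shows that CL can signal.

Use the anesthetized traces as they are. Average the same plateau window in every mouse, subtract its baseline, and fit `induced VO2 ~ genotype * sex + body mass`. A smaller rise in knockouts supports reduced thermogenic capacity, which depot mass, UCP1 and tissue respiration can help explain.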